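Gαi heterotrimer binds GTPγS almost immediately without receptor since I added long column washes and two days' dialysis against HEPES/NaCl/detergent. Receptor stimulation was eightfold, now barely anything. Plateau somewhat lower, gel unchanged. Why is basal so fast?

You have probably stripped out the GDP. Its release normally limits GTPγS binding, so empty Gαi binds immediately, leaving the receptor nothing to accelerate. Empty Gα is also unstable, explaining the lower plateau despite an unchanged gel.

- To check, preincubate an aliquot with 10 to 50 µM GDP for 30 to 60 minutes on ice, then run a time course with 1 to 10 µM final GDP. Slower basal binding with restored stimulation supports this, although denatured protein won't recover.
- Next time, include 10 µM GDP in all wash, dialysis and storage buffers, and dialyse overnight or desalt.
- If stimulation stays poor, check heterotrimer integrity by gel filtration, since prolonged detergent exposure can separate the subunits, and return to your shorter protocol.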